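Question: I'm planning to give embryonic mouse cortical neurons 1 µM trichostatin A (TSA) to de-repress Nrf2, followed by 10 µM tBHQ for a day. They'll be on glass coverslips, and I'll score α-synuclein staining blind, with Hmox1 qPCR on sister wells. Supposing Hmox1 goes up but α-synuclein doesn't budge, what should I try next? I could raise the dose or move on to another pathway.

Best answer: Both options assume that the drug does only the job you bought it for. A marker can confirm that a compound reached its target while telling you nothing about what else it did. If some other action pushes your endpoint the opposite way, you can get a flat result from a pathway that works.

Here Hmox1 would vouch for activation, but from about 10 µM tBHQ also induces the stress gene Jun, independently of Nrf2, and starts killing neurons. Oxidative stress favours α-synuclein aggregation, so it may undo Nrf2's work, although that explanation is unproven. Moving on would mean accepting a false negative, and going up to 50 µM would deplete glutathione.

Your pairing can induce targets and still leave α-synuclein essentially unchanged, so change the activator. Run an 8-hour titration of tBHQ (1, 10 and 50 µM) beside CDDO-TFEA (5, 50 and 250 nM). Read Srxn1 in astrocytes, where Nrf2 isn't repressed, and Jun in astrocyte-free neurons, checking survival at 24–48 hours. Then compare Jun at doses giving equal Srxn1.

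Expect 250 nM CDDO-TFEA to match 50 µM tBHQ without Jun induction or death. If your cells agree, apply it for 24 hours after 8 hours of TSA, a combination that does lower α-synuclein.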